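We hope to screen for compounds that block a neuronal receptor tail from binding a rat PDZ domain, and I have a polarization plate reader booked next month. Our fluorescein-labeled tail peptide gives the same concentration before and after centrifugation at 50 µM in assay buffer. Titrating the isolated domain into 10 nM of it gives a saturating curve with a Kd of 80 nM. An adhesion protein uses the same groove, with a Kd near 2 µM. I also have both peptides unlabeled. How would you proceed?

Keep the labeled receptor tail as your tracer. Borrowing another partner's peptide helps when the one of interest binds weakly or becomes insoluble with a dye attached. Yours stays dissolved far above its working concentration and binds at 80 nM. The adhesion peptide would only demand more protein.

1. Repeat the protein titration in your screening plates, with the final buffer and DMSO concentration. Record the free and fully bound signals, and refit the Kd with a model that accounts for bound protein. Check that readings have stopped changing with time.

2. Calculate total protein as P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the fraction bound. With an unchanged Kd, 10 nM tracer, and f = 0.5, use 85 nM protein. Much more would make inhibitors look weaker.

3. Titrate the unlabeled tail to roughly twenty times its expected inhibition constant, or about 1.6 µM. Require a sigmoidal fall toward free-tracer polarization, and extend the range if the plateau is unclear. This establishes your positive control.

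4. Fit the full competitive equilibrium to obtain the inhibition constant, because the IC50 overstates it.

5. Check the unlabeled tail's affinity independently, for example by calorimetry. Methods can disagree, so keep basing working concentrations on your own polarization curve.

6. Screen with matched DMSO in all wells. On every plate, include tracer alone, tracer with protein, and tracer with protein and excess unlabeled tail. Inspect total intensity to flag compounds that fluoresce or quench, then retest hits across a concentration series.

7. Confirm hits by pull-down with the receptor or its full cytoplasmic region. Displacement does not establish which contacts a compound makes. If selectivity matters, also test the adhesion protein, since a compound occupying this groove may block both partners.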